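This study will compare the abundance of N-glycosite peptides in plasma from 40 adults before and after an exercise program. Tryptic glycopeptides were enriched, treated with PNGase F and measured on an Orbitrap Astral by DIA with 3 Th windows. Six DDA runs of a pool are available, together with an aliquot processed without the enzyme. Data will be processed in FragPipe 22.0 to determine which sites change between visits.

A DIA library supports quantification only of peptides whose modifications survive export. For intact glycopeptides, FragPipe 22.0's default glyco-N-DIA workflow discards glycans lacking UniMod identifiers, which makes direct searching with MS1-derived precursors preferable for coverage. Here, PNGase F has removed the glycans and converted the occupied asparagines to aspartates. That change is searched as deamidation, which has a UniMod identifier, so an ordinary DDA library is appropriate.

1. We will search the pooled DDA files with variable asparagine deamidation and methionine oxidation, controlling the false discovery rate at 1%.
2. We will export the library and quantify all DIA files through the standard peptide workflow.
3. We will accept sites where deamidation falls within the N-glycosylation consensus motif, using the untreated aliquot to flag spontaneous deamidation.
4. We will compare normalized log intensities within participants using paired tests and Benjamini-Hochberg correction.

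Results will be reported as changes in the abundance of formerly glycosylated peptides, which may reflect either protein concentration or site occupancy.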